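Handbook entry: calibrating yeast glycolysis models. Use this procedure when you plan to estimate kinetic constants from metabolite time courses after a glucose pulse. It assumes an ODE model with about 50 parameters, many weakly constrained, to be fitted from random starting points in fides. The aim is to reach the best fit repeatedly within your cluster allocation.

1. Set finite, plausible bounds and allow repeated reflections. Removing bounds makes Gauss-Newton fitting less efficient, and limiting reflections can too.

2. Select Gauss-Newton with the two-dimensional subproblem solver. It minimizes the local quadratic, within the trust radius, over the plane spanned by the bound-scaled gradient and Newton direction. Solving exactly in all dimensions looks like a free upgrade because integration dominates the cost. In fides, though, the plane gives more successes per gradient evaluation on roughly three in four models of this kind.

3. Run both solvers from one list of about 100 starts, changing nothing else. Labs differ on the ranking, and some models reverse it.

4. Pool the results and count runs within two negative log-likelihood units of the best, so that both solvers face one standard. Add starts if only a handful qualify, because small counts are noisy.

5. Compare total successes and successes per gradient evaluation, which show reliability and economy respectively. Unless the exact solver is clearly ahead, spend the remaining allocation on the two-dimensional one.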